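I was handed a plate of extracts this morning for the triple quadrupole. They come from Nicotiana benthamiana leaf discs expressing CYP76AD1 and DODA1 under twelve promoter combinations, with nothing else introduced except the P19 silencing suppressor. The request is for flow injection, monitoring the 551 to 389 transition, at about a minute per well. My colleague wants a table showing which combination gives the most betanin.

I see no glucosyltransferase here, so I expect mostly gomphrenin I, probably from a host enzyme glucosylating betanidin at position 6 instead of 5. Flow injection would lump it together with betanin, since both give that transition. Reading absorbance at 538 nm wouldn't help either. I need a column. I'll resolve standards of both on C18, assign the samples by retention time, and spike each standard separately to see which grows the peak without splitting it. My expectation rests on little evidence, so the table heading waits until then.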